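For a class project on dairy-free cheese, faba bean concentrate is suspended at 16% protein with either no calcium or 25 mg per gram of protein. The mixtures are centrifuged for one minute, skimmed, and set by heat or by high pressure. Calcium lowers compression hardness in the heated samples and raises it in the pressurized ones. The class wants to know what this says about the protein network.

**Why can hardness alone not settle the matter?**

It reflects flaws as well as the network. Calcium can create a weak gel that keeps its bubbles during a short spin. Heating coarsens them and pressure shrinks them, so the heated samples may simply break at holes.

**What should the class measure next?**

They should obtain each gel's storage modulus, G′, at 1 rad/s in the linear range with a roughened plate, because holes generally affect it less than hardness. They should also photograph cut sections and calculate cohesiveness, the second compression's force area divided by the first's. Checking pH and expelled liquid covers two other effects of calcium.

**How should they interpret the outcome?**

Unchanged G′ with bigger holes and reduced hardness and cohesiveness suggests defects. Reduced G′ and hardness without holes suggests network weakening, while increases in both support reinforcement. Photographs cannot prove that holes caused the softness. An unvalidated but sensible check is to degas before adding calcium and see whether holes recede and hardness recovers.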